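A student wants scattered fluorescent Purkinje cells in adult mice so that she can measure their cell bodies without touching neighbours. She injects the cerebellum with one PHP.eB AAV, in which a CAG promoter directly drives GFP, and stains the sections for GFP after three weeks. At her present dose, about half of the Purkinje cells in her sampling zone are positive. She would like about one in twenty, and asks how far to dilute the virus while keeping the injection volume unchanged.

A hasty calculation would give tenfold, overlooking that some positive cells carry several genomes. A much larger error can arise with paired TRE-Flpe and tTA amplifier vectors, where labelling requires a feedback loop to start. There, activation varies with cell type and falls nonlinearly on dilution, so one keeps the amplifier concentrated and titrates only the driver.

Her vector expresses GFP directly, with no loop to start, so ordinary dilution is appropriate.

Suppose functional genomes reach cells independently, with mean m per cell, and staining detects any one of them. The Poisson probability of receiving none is exp(−m). The positive fraction is therefore f = 1 − exp(−m), giving m = −ln(1 − f).

At f = 0.5, m is 0.69, and at f = 0.05, m is 0.051. If m is proportional to dose, the dilution factor is 0.69 ÷ 0.051, or about 14.

She should mix one part of her current preparation with thirteen parts diluent. Because spread is uneven and cells will be dimmer, she should confirm the fraction in the same zone in her first stained sections.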